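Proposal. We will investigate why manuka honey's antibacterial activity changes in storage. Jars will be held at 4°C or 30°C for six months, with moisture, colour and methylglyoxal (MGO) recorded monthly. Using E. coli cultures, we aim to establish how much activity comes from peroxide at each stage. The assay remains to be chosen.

Review. The obvious assay subtracts the activity left after catalase treatment. Any such subtraction overcredits its target if the reagent also suppresses another contributor. In clotting research, a blocker of force-sensitive channels also inhibits an ATP receptor that promotes clots, making those channels look too important.

Catalase can likewise weaken inhibition by MGO alone. A change in MGO during storage could therefore be reported as a change in peroxide activity.

At every sampling, please include artificial honey matched to each jar's current MGO, diluted identically, with and without catalase. Compare growth delays over 24 hours, starting at 1–4% w/v, where manuka chiefly lengthens lag. Report peroxide's contribution as a rough range, with the honey's full rescue at the top and that rescue minus the artificial honey's at the bottom.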